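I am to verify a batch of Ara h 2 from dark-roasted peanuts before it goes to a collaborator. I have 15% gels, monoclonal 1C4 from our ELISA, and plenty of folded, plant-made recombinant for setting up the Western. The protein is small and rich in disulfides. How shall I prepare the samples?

It would save material to optimise on the recombinant, but then I would be tuning recognition to one form and trusting it with another. Whatever doesn't fit the recognised pattern gets recorded as nothing. Scabies microscopy has this trouble: readers taught to find whole mites and eggs can pass over broken pieces as debris and call a positive slide negative.

My recombinant is the textbook mite, and the peanut batch is the real scraping. That doesn't imply that my protein is broken, only that I could fail a good batch.

The analogy can't choose my buffer. For that I need a known, unexplained fact: 1C4 sees recombinant Ara h 2 reduced or not, but can miss the roasted-peanut protein completely without reduction. So I won't leave out DTT on account of the disulfides or the ELISA. I'll add one volume of 4× SDS buffer with 300 mM DTT to three of sample, heat for 10 minutes at 95 °C, and load 2 µg per lane, with a twin gel for Coomassie. I'll judge the blot by whether the natural lane shows its doublet near 16–18 kDa.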